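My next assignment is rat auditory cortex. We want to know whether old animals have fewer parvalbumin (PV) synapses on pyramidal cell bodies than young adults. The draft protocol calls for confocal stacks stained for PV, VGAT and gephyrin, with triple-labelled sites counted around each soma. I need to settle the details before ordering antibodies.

This protocol assumes that nearly every synapse shows gephyrin. On pyramidal somata in mouse somatosensory cortex, a fifth to a third of inhibitory synapses do not. That is another species and region, and labs get differing results, so I need to test our rats.

I will add GABA-A receptor α1 and take about three animals of each age. With gephyrin hidden, I will pick about 100 PV/VGAT contacts per rat that have α1 facing the soma. Then I will score gephyrin through every plane. Nearby dendrites will control the staining, and shifting the channels will estimate accidental overlap.

If nearly all are positive at both ages, well above chance, the draft stands. Otherwise I will image the negatives at high resolution. Confirming them as synapses would show that we undercount, without telling me why. In that case I will drop the gephyrin requirement and try a cell fill with PV, VGAT and α1, an adaptation that still needs validating at higher resolution. I am ordering the α1 antibody and running the pilot first.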